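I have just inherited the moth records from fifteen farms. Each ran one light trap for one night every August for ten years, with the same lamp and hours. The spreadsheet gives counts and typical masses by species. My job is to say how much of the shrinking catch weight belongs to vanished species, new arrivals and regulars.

A trap misses scarce moths by luck, so I need to know what no change looks like. I could reshuffle pooled years, but keeping their totals would build the decline into my noise estimate. The reference has to come from within a night.

I'll randomly divide each catch of N moths, giving A a Poisson number with mean N/2 and B the rest, and redrawing if either is empty. Partitioning the biomass difference both ways into lost, gained and shared species gives my zero-year point.

I must keep those halves for comparisons across years, A with A and B with B, because full catches would miss fewer species. Then I'll regress each component on elapsed years, zero included, with random effects for farm and both years. I'll use several starting years and 1,000 subsets that never reuse a catch, and refit without zero as a check.

Halving cannot reveal what moonlight or cold did to a night's catch. I also don't know how well it mimics replicate light traps, so I'll ask whether any farm ever ran two.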